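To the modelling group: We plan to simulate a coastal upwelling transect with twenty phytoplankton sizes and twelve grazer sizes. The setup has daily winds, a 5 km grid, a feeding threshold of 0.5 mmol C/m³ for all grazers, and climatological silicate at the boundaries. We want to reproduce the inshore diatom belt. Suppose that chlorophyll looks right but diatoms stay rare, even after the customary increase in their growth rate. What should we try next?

Reply: Look for a setting that treats very unequal organisms alike. When competitors are all sheltered below the same abundance, the benefit needn't be even. The one best at gathering scarce resources can lose the only check on its numbers, and leave little for the rest.

Your single feeding threshold is such a setting. Tiny cells already compete best for nutrients, and their grazers must stop eating at 0.5 mmol C/m³. This probably overprotects them, so cyanobacteria can lead even at the coast while total chlorophyll looks reasonable. Pushing diatom growth further would risk bending their physiology to cover a grazing error.

Try a threshold that rises with grazer size. It can give coastal diatom dominance where shared refuges fail to, though the evidence comes from one model in one region. Set T = 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³. For each grazer, sum its prey, weighted by size preference, to get F, and take X = max(F − T, 0). Specific ingestion is then gmax·X/(X + k)·(1 − exp(−ΛX)), with your existing maximum rate and half-saturation constant, and Λ = 1 m³/mmol C. Restore the original growth rates, keep the shared threshold as a control, and compare both runs with observed group biomass along the transect.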